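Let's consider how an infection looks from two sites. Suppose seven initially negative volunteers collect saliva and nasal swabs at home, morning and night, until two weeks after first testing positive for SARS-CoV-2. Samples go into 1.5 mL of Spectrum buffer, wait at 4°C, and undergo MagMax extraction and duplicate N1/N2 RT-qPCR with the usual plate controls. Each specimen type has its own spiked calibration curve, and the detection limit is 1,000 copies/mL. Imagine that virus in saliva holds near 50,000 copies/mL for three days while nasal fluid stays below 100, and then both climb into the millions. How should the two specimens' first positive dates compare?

We should expect saliva to turn positive about three days before the nasal swab. At 50,000 copies/mL, saliva is fifty times above our detection limit, while nasal fluid is more than ten times below it. We would therefore see roughly six consecutive collections with positive saliva and a negative swab, followed by positives from both sites once nasal virus climbs past 1,000 copies/mL.

We might wonder whether uneven self-collection could create or hide that lead. To hide it, saliva samples would repeatedly have to recover less than a fiftieth of the virus present, whereas ordinary variation is roughly severalfold. Nor would better swabbing close the gap, since even a perfect sample of fluid below 100 copies/mL falls short of our limit. Once nasal levels reach the millions, even a mediocre swab will be positive. Collection may make our curves jagged or move the nasal crossing by a sample, but the order stands. With morning and night sampling, we can place saliva's three-day lead to within about half a day.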